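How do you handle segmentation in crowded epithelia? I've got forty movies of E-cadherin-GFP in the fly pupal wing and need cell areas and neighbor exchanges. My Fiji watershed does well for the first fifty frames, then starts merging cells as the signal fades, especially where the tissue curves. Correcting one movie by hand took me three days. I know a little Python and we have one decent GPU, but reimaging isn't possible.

I'd switch to Cellpose, fine-tuned on the movie you've already corrected.

If you have z-stacks, first redo the projection with LocalZProjector in Fiji, because maximum projections bury dim junctions where tissue curves. Then normalize intensity per frame.

Train on 20 to 30 crops, favoring late frames and curved regions, and test on a different movie before batching. If faint cells still merge, denoise with Noise2Void and retrain with those failures included.

Track and correct in Tissue Analyzer, then extract neighbor exchanges with TissueMiner. To limit manual work, inspect only places where areas suddenly double or tracks vanish, and require new contacts to persist for three frames.

Correct areas for tilt with DeProj, and exclude regions where you can't see junctions yourself, since errors there masquerade as exchanges.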